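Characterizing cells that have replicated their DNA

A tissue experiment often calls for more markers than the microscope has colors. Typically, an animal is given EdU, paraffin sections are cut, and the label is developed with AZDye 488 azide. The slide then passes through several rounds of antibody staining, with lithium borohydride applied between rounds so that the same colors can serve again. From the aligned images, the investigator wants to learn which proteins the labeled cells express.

One of those colors cannot serve again. Although similar dyes on antibodies fade in borohydride, the clicked dye remains strong even after a second treatment. Any later marker in its channel inherits the EdU pattern, which drives apparent co-expression toward 100%.

Two designs avoid this. Either assign every marker after the click to another channel, or image the green antibody first, bleach it (1 mg/mL, 15 minutes), verify its disappearance, and click afterward. EdU detection still works well on bleached tissue.

In both designs, photograph the slide after each bleach and before restaining, at the coming round's settings. Dividing the background-subtracted intensity by its pre-bleach counterpart, at equal settings, gives the fraction remaining. A neighboring section lacking the later antibody reveals how often labeled nuclei are falsely called positive.

Double positives already collected in the shared channel cannot be interpreted without proof that the EdU signal was removed, so restain in another color. Persistence has been described only qualitatively, in paraffin-embedded mouse tissue, and other preparations and azides need their own before-and-after images.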